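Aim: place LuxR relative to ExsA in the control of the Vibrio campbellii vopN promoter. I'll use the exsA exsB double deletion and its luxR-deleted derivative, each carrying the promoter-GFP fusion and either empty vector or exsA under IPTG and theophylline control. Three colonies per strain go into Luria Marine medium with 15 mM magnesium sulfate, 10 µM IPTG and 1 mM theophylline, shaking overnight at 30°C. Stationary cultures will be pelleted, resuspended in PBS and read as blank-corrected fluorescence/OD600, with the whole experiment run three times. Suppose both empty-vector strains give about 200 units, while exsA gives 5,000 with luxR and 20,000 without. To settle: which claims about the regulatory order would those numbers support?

Without ExsA, removing luxR leaves the reporter at 200 units, so loss of LuxR cannot activate the promoter by itself. Supplying ExsA raises expression 25-fold with LuxR and 100-fold without it.

Could growth differences produce that fourfold gap? All strains receive the same inducers and vector backbone, are read in stationary phase and are normalised to OD600. Any remaining effect would have to quadruple GFP per unit of biomass while leaving the empty-vector readings equal, which is implausible here.

Because exsA is driven by a heterologous promoter, repression solely at the native exsBA promoter would have given equal values in the two induced strains.

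The numbers therefore support ExsA being required for vopN activation with or without LuxR, making exsA loss epistatic to luxR loss, while ExsB is dispensable for activation. LuxR represses ExsA-dependent expression about fourfold by a route that does not need native exsA transcriptional control. They leave open whether that route affects ExsA abundance, its activity or the vopN promoter itself, so they do not establish a strictly linear order.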